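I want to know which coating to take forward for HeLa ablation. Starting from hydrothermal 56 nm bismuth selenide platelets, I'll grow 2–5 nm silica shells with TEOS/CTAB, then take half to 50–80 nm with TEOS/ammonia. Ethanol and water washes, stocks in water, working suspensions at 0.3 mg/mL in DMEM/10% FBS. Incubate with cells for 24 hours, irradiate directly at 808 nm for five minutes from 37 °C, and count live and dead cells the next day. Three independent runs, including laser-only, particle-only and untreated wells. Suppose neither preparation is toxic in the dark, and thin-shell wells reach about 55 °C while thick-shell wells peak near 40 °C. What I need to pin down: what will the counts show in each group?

The two temperatures sit well to either side of the threshold for heat killing. At 55 °C, tens of seconds can be lethal to HeLa cells, whereas five minutes at 40 °C is essentially harmless. Thick-shell particles inside cells won't be meaningfully hotter than their surroundings, because heat spreads across a cell in roughly a millisecond.

One error that won't cancel between wells is cell loss during handling. Heat-killed cells can detach or disintegrate overnight, so washing before staining could understate the dead fraction. It couldn't hide an effect this large, but use live cells per well relative to untreated as your main measure and retain the floaters.

The preparations may also differ in absorber dose. If 0.3 mg/mL means total particle mass, the thin-shell material is mostly bismuth selenide, while the thick-shell material contains only a few percent, as a rough estimate. That could explain the entire temperature gap. It doesn't change the counts at your stated temperatures, but it means they won't show that thick silica intrinsically impairs heating.

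Expect near-complete killing in irradiated thin-shell wells, with any survivors mainly at cooler edges if the beam underfills the well. Irradiated thick-shell wells should have live counts close to untreated and only a background few percent dead, as should the laser-only and both particle-only groups. Take the thin shell forward at this dose and exposure. If you have other reasons to favour the thick shell, compare them at matched bismuth content before discarding it.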